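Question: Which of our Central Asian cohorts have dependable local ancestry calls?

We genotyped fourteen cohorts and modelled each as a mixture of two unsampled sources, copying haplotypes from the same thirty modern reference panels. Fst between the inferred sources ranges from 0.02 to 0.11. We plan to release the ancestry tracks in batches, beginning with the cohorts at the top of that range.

Source Fst can be nearly unrelated to expected accuracy, because the model separates sources only as well as the panels distinguish them. Rank the cohorts by panel contrast instead. With F as Fst, sources a and b, and panel p, average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over your thirty panels. This is Rst, and low values flag possibly poor or overconfident fits. It is a modest, lightly tested guide with no cutoff, so check doubtful cohorts through simulations that withhold the true sources from the donors.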